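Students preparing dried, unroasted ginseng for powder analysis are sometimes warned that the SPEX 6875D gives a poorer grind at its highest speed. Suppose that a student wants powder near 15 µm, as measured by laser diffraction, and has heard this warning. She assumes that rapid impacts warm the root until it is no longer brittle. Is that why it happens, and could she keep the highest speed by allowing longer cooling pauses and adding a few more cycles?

The warning is correct. At 15 cycles per second (CPS), this mill leaves ginseng with about twice the mean diameter that it gives at 10 CPS. Size stops falling at the higher rate after about four 3-minute cycles, and tripling the milling time does not make up the difference.

Nobody knows the reason. Warming is one possibility, but fast milling might instead clump the fine particles, or the magnetic field might reverse before the impactor completes its travel. Longer pauses would thus be a bet on one explanation. Selecting the rate by the particle size it produces works whichever explanation is right, and for this root and mill the procedure is as follows.

1. Load a weighed portion of root and precool it. Five minutes is a workable allowance.
2. Set the rate to 10 CPS. Do not compromise on 12, because the optimum is narrow, and both 8 and 12 CPS give powder at least 50 percent coarser.
3. Run four cycles of 3 to 4 minutes, with 1 minute of cooling between them. Briefer cycles leave the powder coarser, while longer ones bring no improvement.
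4. Measure the size distribution and calculate the surface-weighted mean, D[3,2] = 1/Σ(vᵢ/dᵢ), in which vᵢ is the fraction of the volume at diameter dᵢ. Expect about 15 µm. Some large particles will survive, and the 90th-percentile diameter keeps track of them.

A much coarser result, or a change of load or vial, calls for a short comparison. Mill equal portions of one batch at 8, 10, 12 and 15 CPS for four 3-minute cycles, at least twice each in mixed order, and size them all alike. Move to the finest rate only if its advantage exceeds the variation between repeats, and then find the shortest duration at which size levels off.

The student should drop her plan for extra cycles and begin with four at 10 CPS.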